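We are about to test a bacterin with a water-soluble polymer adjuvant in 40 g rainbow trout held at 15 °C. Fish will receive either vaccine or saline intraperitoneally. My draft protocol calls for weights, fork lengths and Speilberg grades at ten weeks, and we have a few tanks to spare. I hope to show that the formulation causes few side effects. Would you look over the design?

A final Speilberg grading is customary, but it mainly measures adhesions and ignores pigment below grade 5. Trout can develop pigment with no adhesions, so a reactive vaccine could pass.

The most valuable change is to give pigmentation and adhesions their own additional grades: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Search the fat under the injection site especially.

Use your spare tanks for uninjected, antigen-only and oil-adjuvanted groups. Add a three-week sampling, since early reactions can fade.

Check each intact fish for distension, open the belly clear of the injection site, and log fluid and residue separately. Fluid adds weight and can masquerade as good condition.

Even from normal-looking fish, fix the injection site with its fat, anterior kidney, spleen, liver and heart. Use hematoxylin and eosin for inflammation and martius scarlet blue for fibrin, judging both against same-day controls.

Compare groups at each date by Kruskal–Wallis and Dunn's tests, and report affected/examined counts. Evidence on timing is thin, so let your two samplings show the course.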